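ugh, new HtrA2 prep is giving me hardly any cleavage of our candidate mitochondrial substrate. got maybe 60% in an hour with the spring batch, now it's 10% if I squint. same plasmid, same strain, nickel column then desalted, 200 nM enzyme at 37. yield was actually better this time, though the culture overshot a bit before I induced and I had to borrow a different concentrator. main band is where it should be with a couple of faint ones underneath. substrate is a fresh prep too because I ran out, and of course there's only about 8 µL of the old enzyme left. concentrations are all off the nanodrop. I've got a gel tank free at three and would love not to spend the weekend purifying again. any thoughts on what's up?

My first bet is less active enzyme than the NanoDrop suggests, but the substrate changed too, so don't repurify yet. At three, run both enzymes against the new substrate and beta-casein for an hour, with no-enzyme controls. Load both stocks beside BSA standards too, spending only about 3 µL of the old one overall.

1. If only the old enzyme works and the new band is weak, correct the concentration. Nucleic acid (A260/280 well above 0.6) or leftover imidazole inflates A280.
2. If the bands match but new enzyme cuts poorly, suspect aggregation or autolysis. Spin hard, remeasure and try 600 nM. Repurify only if that fails, inducing around OD 0.6.
3. If both cut casein but neither cuts your candidate, spin, requantify and buffer-exchange the substrate.

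Start the digests by half past one.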